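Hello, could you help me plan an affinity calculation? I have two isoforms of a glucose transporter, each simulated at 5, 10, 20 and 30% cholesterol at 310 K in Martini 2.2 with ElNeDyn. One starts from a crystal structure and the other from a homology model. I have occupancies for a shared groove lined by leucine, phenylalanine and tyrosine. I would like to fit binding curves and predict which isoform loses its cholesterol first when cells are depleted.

Hold off on fitting, because an apparent affinity difference could come from one ring turning outward in one isoform. ElNeDyn secures the backbone and would allow that.

1. At every concentration, track each bulky groove residue's tip-to-core distance against its value in the bead-mapped starting structure.

2. Test persistent outward turns against experimental structures and atomistic runs. Your homology model alone is weak evidence for an inward pose.

3. Restrain only the artificial turns, harmonically, around the reference distance. Start at k ≈ RT/σ². An atomistic standard deviation σ of 0.05 nm gives about 1000 kJ/mol/nm². Tune for geometry alone, and handle equivalent residues consistently in both isoforms.

4. Repeat the affected series from the inward pose, with restraints on through production. Verify the orientations and check that other sites are largely unchanged.

5. Fit p = c/(K + c), where p is occupancy and c is cholesterol mole fraction, if a single-site curve suits the data. The isoform with larger K should empty first.

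Report K with and without any restraints, since this artifact's prevalence across protein families is unknown.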